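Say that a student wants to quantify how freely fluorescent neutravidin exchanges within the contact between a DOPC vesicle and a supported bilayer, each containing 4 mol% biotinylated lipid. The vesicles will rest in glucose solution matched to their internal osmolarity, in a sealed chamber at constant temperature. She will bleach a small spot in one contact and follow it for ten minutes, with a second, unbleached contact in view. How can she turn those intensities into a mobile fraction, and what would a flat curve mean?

Most people would first normalise the recovery curve and read the mobile fraction from its plateau. That is the right approach here, and it follows from how the signal arises.

1. The measured spot intensity is I(t) = B + g(t)c(t). Here B is background, c is the density of linkers that would be fluorescent without fading during imaging, and g combines detection efficiency with that fading.

2. The unbleached contact has a constant density c′ and fades in the same way, so its intensity is J(t) = B + g(t)c′.

3. Subtracting background and dividing removes g, leaving [I(t) − B]/[J(t) − B] = c(t)/c′. Divide this ratio by its prebleach value and call the result F(t).

4. The bleaching pulse lowers F from 1 to F₀. Let a fraction M of the linkers be free to exchange. For a spot much smaller than the contact, that population returns to essentially full brightness, while the rest stays at F₀.

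5. The plateau is therefore Fₚ = M + (1 − M)F₀, which rearranges to M = (Fₚ − F₀)/(1 − F₀).

This derivation describes spontaneous exchange. Trouble arises when its result is used to predict what linkers will do during a hyperosmotic shock. Blisters then open in the contact and push biotin-neutravidin linkers aside, leaving dark holes even where M is close to zero.

The student's bath matches the vesicle interior, and the seal keeps evaporation from concentrating it. There is no osmotic jump to open blisters, and her question concerns the resting contact, which is exactly what the curve measures. She should calculate M as above and, if the curve stays flat at F₀, report that the linkers are practically immobile over ten minutes.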